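## Under strong selection, Wright–Fisher overestimates chemostat mutation rates

When a variant with a selection coefficient, s, near 0.1 per generation sweeps through a simulated chemostat, a Wright–Fisher fit recovers s but overestimates the variant's formation rate three- to fivefold. The 95% credible region misses the truth, even with a matched effective population size. Watch for this whenever you estimate a mutation rate from a fast sweep in continuous culture.

For real GAP1 copy-number variants in yeast, Wright–Fisher gives rates about four times those from an explicit chemostat model. Yet both models reproduce the early sweep and agree on s. Neither a good fit nor a competition assay confirming s validates the rate.

## The mismatch behind the inflated rate

The bias comes from fitting a model that differs from the process generating the data. Wright–Fisher recovers the truth from its own simulations, so that usual test hides the problem.

One possible explanation is that the fitted rate absorbs timing errors from omitting overlapping generations and nutrient-dependent growth. Alternatively, much of the gap could come from start-up growth before generations are counted.

## Fit the chemostat itself

An explicit chemostat model removes the overestimate and restores coverage in simulation. Include the ancestor, the variant and other beneficial mutants. For each genotype i:

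- Growth rate is gᵢ = rᵢS/(S + k).
- Cell density follows dxᵢ/dt = xᵢ(gᵢ − D).
- Nutrient concentration follows dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y.

Here r is maximum growth rate, k is the half-saturation constant, D is dilution rate, S₀ is feed concentration and Y is yield. A generation lasts ln(2)/D, and s = ln(2) × (r_variant/r_ancestor − 1).

Draw Poisson numbers of divisions, washouts and mutations in short time steps, and fit by simulation-based inference, such as neural posterior estimation. In real cultures, the resulting rate remains model-dependent unless you confirm it by direct measurement.

## Other selection strengths and cultures

The bias is established for one chemostat configuration at s = 0.1, with rates of 10⁻⁷ and 10⁻⁵ per division. At s = 0.001, the models perform similarly, though both estimate the lower rate poorly.

For other strengths or culture settings, simulate about five chemostat trajectories matching your experiment, with known parameters near your estimates. Fit them with Wright–Fisher, recording the ratio of estimated to true rate and whether the intervals cover the truth. If the rate is biased and you cannot switch models, first try dividing by that ratio, verifying the correction on fresh simulations.

Keep Wright–Fisher if s is near 0.001 or it passes this check. When s is near 0.1, trust it for s alone, and fit the chemostat model for the rate.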